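A flask of pyomelanin-producing bacteria goes on darkening after the pigment's precursor has almost gone, probably lost to oxidation. The deepest brown culture is thus a poor place to seek the precursor, which is most plentiful when colour first appears.

Stem cell screens hold a similar surprise. Cells given a potent differentiation factor respond within a day, then fall behind as undifferentiated cells outgrow them, so late harvests miss powerful factors. Both searches fail because their object is temporary.

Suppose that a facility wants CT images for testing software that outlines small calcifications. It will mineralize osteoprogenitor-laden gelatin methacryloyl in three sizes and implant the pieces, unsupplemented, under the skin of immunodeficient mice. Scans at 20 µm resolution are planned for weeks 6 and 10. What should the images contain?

The plan presumes that something present at the start will be more abundant later. But the mineral may disappear as the precursor does, leaving both scans as unrewarding as a late harvest. Expect little or no mineral, and empty outlines that could be mistaken for software failures.

That prediction rests on a small body of evidence about these gels: without an osteoinductive factor, mineral is visible in weeks 1–3 and resorbed after about week 5. The facility should confirm visibility before implantation and collect its images at weeks 1, 2 and 3. For targets that remain at week 10, it should add BMP-2 when implanting them.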